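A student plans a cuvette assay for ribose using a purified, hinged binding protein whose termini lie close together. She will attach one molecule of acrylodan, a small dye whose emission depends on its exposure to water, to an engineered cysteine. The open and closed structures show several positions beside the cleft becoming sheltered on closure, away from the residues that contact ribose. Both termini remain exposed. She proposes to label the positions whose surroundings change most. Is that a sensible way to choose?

**1. When can choosing sites by structural change overlook a good sensor?**

It can do so when the signal is FRET, the transfer of energy between two fluorophores, and the labels are whole fluorescent proteins. FRET depends on both distance and orientation. In the ADP-binding protein ParM, fluorescent proteins fused to the adjacent termini give a working sensor, and more bacterial screening candidates than insertions into loops that close by about 20 Å. For that kind of sensor, terminal fusions belong in the screen alongside insertions.

**2. Does that concern apply to her assay?**

No, because she is using a single small dye. There is no donor and acceptor to align, and no whole protein to fit into a loop. Her signal comes from a change in the dye's surroundings, which is exactly what she is selecting for.

**3. What should she do?**

She should follow her plan, placing cysteines at the positions that become sheltered, labeling each variant and titrating with ribose. She should then use the variant with the clearest response.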